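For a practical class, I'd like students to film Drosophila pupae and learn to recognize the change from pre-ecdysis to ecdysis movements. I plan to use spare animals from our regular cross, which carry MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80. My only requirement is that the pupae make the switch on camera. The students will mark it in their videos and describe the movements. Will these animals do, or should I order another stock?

They will do. Pupae with MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80 make the switch to ecdysis, and that is all your class requires.

I would suggest another stock if you were drawing a conclusion that depended on MIP-Gal4 being off in the CCAP neurons of abdominal neuromeres 1–4. In wandering third-instar larvae, CCAP-Gal80 lets some EGFP from that driver remain in those cells. To exclude them, you would use Burs-Gal80 or Pburs-Gal80 and verify it by staining at the stage being scored. Your students are making no claim about which cells express the channel, so that extra work would buy you nothing.

Set up the cross as you normally do, select animals carrying all three transgenes, and have the cameras running before pre-ecdysis begins. This genotype switches early, so a late start could miss the moment. In the handout, simply give the genotype and mention the early switch, without presenting ecdysis as evidence of complete suppression. Keep CCAP-Gal80 and run the class with your spare animals.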